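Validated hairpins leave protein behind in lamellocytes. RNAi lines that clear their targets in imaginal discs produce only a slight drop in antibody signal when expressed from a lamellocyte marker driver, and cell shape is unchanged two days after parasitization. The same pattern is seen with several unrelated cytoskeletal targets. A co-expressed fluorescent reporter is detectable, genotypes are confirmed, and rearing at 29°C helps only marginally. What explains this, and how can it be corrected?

The likeliest explanation is that the driver comes on too late, and atilla-Gal4, if that's yours, is also fairly weak. Lamellocyte markers switch on during differentiation, leaving the hairpin perhaps a day to act on cells that already contain the protein. Many cytoskeletal proteins are long-lived, and mature lamellocytes divide little if at all, so they lack the dilution that helps clear protein from growing discs. A detectable reporter shows only that Gal4 is active, and 29°C cannot make up for the late start.

The fix is to express the hairpin in the precursors and keep it on. Switch to Tep4-Gal4 (Bloomington 76750), which is known as a progenitor driver but is also strongly active in lamellocytes. It can clear Frl and SCAR at 25°C, though other targets need checking. Neighboring plasmatocytes keep the protein, giving you an internal staining control.

As a fallback, combine Hml-Gal4 or He-Gal4 with the lamellocyte driver, and rear at 29°C from the first instar. Both miss some precursors and act in plasmatocytes, and Hml-Gal4 alone fades during differentiation. Alternatively, use Hml-Gal4 with UAS-FLP and an actin flip-out Gal4 cassette to lock expression on in that lineage. If early knockdown impairs hemocyte production, add tub-Gal80ts and shift from 18°C to 29°C about two days before parasitization.

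To confirm the cause, measure target mRNA by single-molecule FISH or by qPCR on sorted lamellocytes, alongside the antibody stain.

- Low mRNA with persistent protein supports slow turnover, so earlier expression should help.

- Nearly normal mRNA suggests weak silencing. Add UAS-Dicer-2 for long hairpins or switch to short hairpins, and remove spare UAS transgenes that could compete for Gal4.

- Persistent staining despite early, effective mRNA depletion raises the possibility of antibody background in hemocytes, which is best checked in mutant cells or by western blot.

If the protein still survives, remove it directly with deGradFP, provided a functional GFP knock-in exists and is the only source of the protein. Otherwise, use precursor-driven CRISPR or viable mutants.

Pilot this with one target that has a good antibody, and count lamellocytes as well as measuring shape, because earlier knockdown may leave only escapers to score. Include frl, Rac2 or Cdc42 RNAi as a positive control, which should make lamellocytes stellate. SCAR or Arp2/3 knockdown leaves them looking normal even when it works. For now, the unchanged shape doesn't tell you whether these genes are needed.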